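Can protecting a specimen spoil the measurement? Biochemists seeking the partners of a short-lived cholesterol-making enzyme often block its destruction with a drug. They recover more enzyme, yet one real partner can dwindle, possibly displaced by the rescued enzyme's products. The evidence is slim, but the pattern is widespread: something added to make an experiment dependable also acts on the living process, and giving it to every sample does not cancel its effect.

Consider a problem from vision research.

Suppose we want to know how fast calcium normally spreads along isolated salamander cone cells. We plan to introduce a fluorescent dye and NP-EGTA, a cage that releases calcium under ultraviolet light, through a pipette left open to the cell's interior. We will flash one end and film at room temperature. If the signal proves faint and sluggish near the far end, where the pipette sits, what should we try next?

Before turning up the flash, ask which of the experiment's conveniences is also a treatment. The drug secures a supply of enzyme, and the pipette secures a supply of cage. But empty cage captures calcium, and the pipette keeps providing more while removing the cell's own buffers. In the ear's outer hair cells, this setup can slow spread threefold and make it lopsided, probably by mopping up calcium near the tip. Cones may likewise appear slower than they are.

The next step is to dispense with the pipette and load cage and dye as AM esters, forms that cross intact membranes. The rodent recipe uses 20 µM each of NP-EGTA AM and Fluo-4 AM, with 250 µM sulfinpyrazone to retain dye, for 40 minutes at 37°C. Isolated amphibian cells will probably need cooler, gentler loading. Compare similarly sized responses with and without a pipette. If it was responsible, the intact cells should show faster spread, and theirs is the speed to report.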